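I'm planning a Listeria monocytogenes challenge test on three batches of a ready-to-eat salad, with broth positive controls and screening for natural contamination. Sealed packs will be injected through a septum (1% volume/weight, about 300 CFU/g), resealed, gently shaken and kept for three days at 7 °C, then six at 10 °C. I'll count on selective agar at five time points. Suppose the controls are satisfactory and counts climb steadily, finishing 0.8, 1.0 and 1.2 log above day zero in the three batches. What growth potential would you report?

Growth potential is the difference between the highest log count during the test and the count at day zero, calculated for each batch. Because your counts climb steadily, the final values are also the maxima, so there is no earlier peak to account for.

The main thing to weigh is whether inoculation makes the salad more hospitable than an untouched pack. You are adding 1 mL per 100 g to an already moist food, which should barely move its water activity or pH, assuming an ordinary diluent. The septum and resealing preserve the pack atmosphere, and gentle shaking should disturb the tissue and resident flora little more than transport does. To change the classification, these steps would have to account for at least 0.7 log of the growth in your highest batch, about a fivefold difference. That is implausible for so mild a treatment.

Selective agar could also miss stressed cells at day zero, making their later recovery look like growth. However, that would tend to give an early jump and an initial count well below the intended 300 CFU/g. A steady rise over five time points in all three batches fits real multiplication much better.

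I would report a growth potential of 1.2 log10 CFU/g, taking the highest batch rather than the mean of 1.0, and list all three values alongside it. Each exceeds the 0.5 log threshold, so the salad supports growth of L. monocytogenes over nine days under your profile of three days at 7 °C and six at 10 °C. The increase is roughly sixteenfold, meaning that a starting level above about 6 CFU/g could exceed 100 CFU/g by the end of that period.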